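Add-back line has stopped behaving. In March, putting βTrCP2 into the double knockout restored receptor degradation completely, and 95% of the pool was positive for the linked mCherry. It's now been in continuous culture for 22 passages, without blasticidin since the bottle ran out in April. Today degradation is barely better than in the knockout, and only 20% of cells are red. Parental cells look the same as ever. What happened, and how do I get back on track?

Your pool has most likely been taken over by cells that no longer express the add-back. Without blasticidin, the cassette can silence and the original 5% of negative cells can expand. At 20% red, a bulk measurement mostly reports knockout cells, and the normal parental response says that the assay is fine.

1. Thaw the earliest vial you have, ideally from March. Let it recover for a day or two, then add fresh blasticidin at your original concentration. Check mCherry and degradation before resuming experiments.

2. Meanwhile, run the assay on the current pool and gate red and non-red cells separately, with parental and knockout controls. If today's data were collected by flow, you may already have the answer. Normal degradation in the red cells confirms that the rescue still works wherever it is expressed.

3. If you have no early vial, sort the red cells, matching the March intensity as closely as you can, and expand them under selection. Blasticidin alone, typically 5 to 10 µg/ml for 7 to 10 days, may suffice, but resistant cells can remain mCherry-negative if resistance has its own promoter. Treat the plain knockout alongside to confirm killing.

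4. If even the red cells fail to degrade the receptor, check βTrCP2 by tag blot or transgene-specific RT-qPCR, and make a new pool from early-passage knockout cells. For recurrent silencing, use an EF1α or PGK promoter rather than CMV, with resistance on the same transcript. An inducible version is better if βTrCP2 expression slows growth.

Once the line is back, freeze about ten vials, maintain selection, and return to a fresh vial every ten passages or so. Record the red fraction in each experiment, and revisit any results since April, which may underestimate rescue. Keep blasticidin in small aliquots at minus 20 °C, since it tolerates repeated thawing poorly.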